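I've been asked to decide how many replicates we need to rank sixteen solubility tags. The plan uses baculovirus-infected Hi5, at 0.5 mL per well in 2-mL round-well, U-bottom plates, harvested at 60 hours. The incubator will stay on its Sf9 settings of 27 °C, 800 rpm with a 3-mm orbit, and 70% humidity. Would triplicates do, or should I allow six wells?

Before counting wells, I notice that the agitation was picked for a smaller cell than the one I'll use. Doubling a particle's width quadruples its settling speed, so even moderate size differences can defeat a gentle swirl. Hi5 are the larger particles here, and at 800 rpm they will settle and grow poorly. Six wells would only give me a better average of compromised cultures, and I could still drop a useful tag.

This plate and orbit call for about 1,200 rpm. That also goes for the Sf9 amplifying my viruses, since they swell after infection. I'll set both stages to 1,200, then run one tag in several wells beside a flask, looking for sediment immediately on stopping. I'll choose the replicate number from the scatter among those properly suspended wells.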